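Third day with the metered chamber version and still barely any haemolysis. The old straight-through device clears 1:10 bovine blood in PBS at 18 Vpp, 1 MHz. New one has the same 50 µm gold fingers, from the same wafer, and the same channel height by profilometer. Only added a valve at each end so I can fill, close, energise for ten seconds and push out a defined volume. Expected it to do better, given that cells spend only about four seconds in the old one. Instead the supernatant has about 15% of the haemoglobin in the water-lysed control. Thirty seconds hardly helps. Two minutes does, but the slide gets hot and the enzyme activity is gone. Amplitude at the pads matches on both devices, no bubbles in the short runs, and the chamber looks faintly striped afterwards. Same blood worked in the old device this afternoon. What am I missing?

Most likely you're missing the flow itself. The field is only strong enough to lyse close to the finger edges. In the old device, every cell is carried past edge after edge and gets many chances. In the closed chamber, those near an edge lyse and the rest sit in weak regions. In PBS at 1 MHz, negative dielectrophoresis also pushes them away from the edges, over the finger centres and towards the ceiling. That would explain the stripes and why extra time barely helps. The lysis at two minutes is probably thermal.

The quickest test is to run the new device with both valves open at the old flow rate, then the old device with the flow stopped for ten seconds, collecting only about a channel volume. If the performance swaps, you have your answer. Check the stripes under the microscope too, where I'd expect bands of intact cells repeating with the fingers.

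- If motion is the cause, meter the volume with the valves, then push it across the energised array at the old speed, keeping about four seconds' residence. With your present layout, try shuttling it back and forth by several finger spacings with the valves open and the field on. Energise during ejection too.
- If the new device works in flow but the old one also does well when stopped, suspect dead volume. Blood between the valves and the array never sees the field, and chase buffer dilutes the haemoglobin. Compare the volume over the fingers with what you collect, and pass your water-lysed control through the same cycle.
- If the new device fails even in flow, compare the two filled impedances, since a broken track can leave fingers dead despite the correct pad voltage.

If the chamber must stay sealed, try one-second bursts with several seconds' rest, though settling redistributes cells slowly and a shallower chamber would help more. The safest fallback is to put the metering chamber upstream of your old device.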